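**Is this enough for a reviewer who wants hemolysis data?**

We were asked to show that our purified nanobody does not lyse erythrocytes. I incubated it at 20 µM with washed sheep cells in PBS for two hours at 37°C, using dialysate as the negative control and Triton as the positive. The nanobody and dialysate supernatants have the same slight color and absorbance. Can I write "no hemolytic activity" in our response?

**Best answer**

For now, you can write only that lysis did not exceed the dialysate control. Dialysate matches your salts, but it lacks protein, and washed cells often survive better with some protein present. If your nanobody provides that protection while also being weakly lytic, the two effects can cancel. Activity up to roughly the size of your dialysate background could be concealed.

Run it again with 20 µM bovine serum albumin (BSA) in dialysate as the negative control. BSA is several times heavier than a nanobody, so include an equal-mass control as well. Keep the Triton and plain dialysate wells, and take a starting sample to see how much color develops during incubation.

Using supernatant absorbances, report 100 × (nanobody − BSA) / (Triton − BSA) for each BSA match, and show dialysate separately.

A value near zero would support your statement under these conditions. If you find a small excess, check it with a dose series and another inert protein, since the nanobody might merely be less protective than BSA.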